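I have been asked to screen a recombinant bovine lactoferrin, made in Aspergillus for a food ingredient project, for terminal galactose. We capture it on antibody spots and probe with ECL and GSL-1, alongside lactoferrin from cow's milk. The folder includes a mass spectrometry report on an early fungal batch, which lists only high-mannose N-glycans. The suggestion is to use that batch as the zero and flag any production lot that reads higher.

Before I call that batch zero, I need to see what it binds. ECL, GSL-1 and EEL can bind yeast-made protein showing only high-mannose glycans, and the first two can even give more signal than on a galactosylated form. If my fungal batch behaves similarly, it will hide positive lots. The evidence is narrow, other labs' results are mixed, and mannose is an unproven cause, so I must check it here against buffer-only spots.

I will make each lot its own negative, using β1-4-galactosidase for ECL and α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. I need mock digests, independent proof of removal, and an antibody probe to confirm equal capture. A dilution series will show where signal still rises with input.

Each lectin's cutoff will be the mean of replicate digested wells plus three standard deviations. If those wells sit well above buffer, I investigate first. A lot gets flagged only if it clears the cutoff and loses signal on digestion. I will also run microvirin, since a mannose-rich lot could look galactosylated when it is not.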